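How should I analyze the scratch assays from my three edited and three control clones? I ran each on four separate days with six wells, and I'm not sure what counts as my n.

Your n is three per genotype, because the clone is the independent unit. Wells and days only sharpen each clone's estimate.

1. Calculate each well's closure rate over the same linear time window. Use area closed divided by scratch length, since percent closure depends on starting width.
2. Average the six wells, then the four days, giving one value per clone.
3. Compare three against three with an unpaired t test, reporting the difference and confidence interval. If clones ran on different days, use a mixed model on the daily means, with genotype fixed and clone and day random.

Plot the clone means over their daily values, since consistency is informative when power is this low. Check growth rates too, because slower proliferation can look like slower migration.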